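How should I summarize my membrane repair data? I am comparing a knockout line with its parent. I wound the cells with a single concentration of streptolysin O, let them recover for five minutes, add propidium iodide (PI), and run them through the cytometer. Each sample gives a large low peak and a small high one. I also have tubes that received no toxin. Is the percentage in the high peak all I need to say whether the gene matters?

No, because that number mostly counts cells that failed outright. Partly sealed cells take in a trace of dye, which nudges the low peak rightward or puts them between the peaks. A cut in the valley scores many of them as successes.

Let your no-toxin tubes define "sealed." Leave out the dead cells, check both lines' baselines, and put the threshold at the negative peak's 99th percentile. If P percent exceed it with toxin and P₀ percent without, the percentage incompletely resealed is 100 × (P − P₀)/(100 − P₀). Show overlaid histograms too.

You also need another run, since slow cells may catch up within five minutes of a mild injury. Try several doses from 50 to 300 ng/ml, stop repair on ice after one to two minutes, and then stain. Keep the threshold constant, and focus on doses where the parent starts to struggle. Make sure both lines are equally permeabilized without calcium.

Not every lab finds the same benefit, so test your conclusion by microscopy on attached cells.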